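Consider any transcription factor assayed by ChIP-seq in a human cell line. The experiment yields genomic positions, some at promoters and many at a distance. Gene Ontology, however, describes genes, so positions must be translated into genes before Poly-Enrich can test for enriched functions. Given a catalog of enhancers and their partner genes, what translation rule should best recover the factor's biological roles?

Peaks arise wherever the factor binds, whereas links come from separate assays covering only some regions. Distal peaks therefore divide into linked and unlinked groups. Discarding the second group loses coverage and, in all likelihood, real signal. Assigning it by proximity restores coverage, and only then do maps significantly outperform nearest-gene assignment, although sheer peak number might explain that gain.

With coverage complete, extending enhancers to 1 kb merely reassigns peaks, and it hurts far more often than it helps.

So keep the original boundaries, follow supported links, and give every remaining peak to its nearest gene.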